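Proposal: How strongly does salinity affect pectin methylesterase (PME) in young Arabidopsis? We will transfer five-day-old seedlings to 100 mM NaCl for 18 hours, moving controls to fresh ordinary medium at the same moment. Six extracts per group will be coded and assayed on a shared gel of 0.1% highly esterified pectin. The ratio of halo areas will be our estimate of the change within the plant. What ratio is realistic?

Review: Handling stress is the obvious objection, but the controls are transferred too. My concern is the use of a rate measured in one medium to stand for rates in two others. Activity depends on both the supply of enzyme and its working conditions, and only the supply carries over into a shared assay. With the difference in wall salinity gone, your ratio will be near one, and will probably understate the change in the plant.

The evidence points to salt stimulating resident PME, although that remains an inference. Please extract with 500 mM KCl and no NaCl, then calculate the ratio for each extract between gels with and without added NaCl. Use a dose series that includes 100 mM to find your own effect size. Support any claim about the plant by probing its wall pectin for de-esterification with 2F4, backed by LM18, preferably after 24 hours of salt.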